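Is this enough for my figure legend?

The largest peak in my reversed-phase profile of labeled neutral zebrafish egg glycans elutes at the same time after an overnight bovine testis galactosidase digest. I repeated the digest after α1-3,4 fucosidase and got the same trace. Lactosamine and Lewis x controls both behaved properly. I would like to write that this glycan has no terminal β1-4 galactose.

**Accepted answer**

No, because zebrafish antennae can end in galactose linked β1-4 to another galactose. This cap defeats the bovine enzyme and also protects the antenna's fucose, so your double resistance is a reason to suspect it. Neither control contains the cap.

Write "resistant, unresolved." Check by LC-MS for hexoses beyond three mannoses and one galactose per antenna, and by MS/MS for a Hex2HexNAc1dHex1 fragment. Then assign the linkage using a β1-4-specific galactosidase shown to cut a known Galβ1-4Gal glycan, or using methylation analysis and NMR.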